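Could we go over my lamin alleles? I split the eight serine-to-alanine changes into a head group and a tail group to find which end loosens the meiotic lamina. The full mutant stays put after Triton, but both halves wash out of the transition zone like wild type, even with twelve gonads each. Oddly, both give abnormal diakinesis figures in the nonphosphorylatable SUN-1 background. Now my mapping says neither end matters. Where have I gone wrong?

Probably in relying on extraction alone. Your result says that neither half is sufficient for full resistance, which is what you would expect if both ends contribute. The diakinesis defects point the same way, provided they exceed those in the SUN-1 mutant carrying equivalently tagged wild-type lamin.

The remaining sites may let lamin wash out without supporting its normal shift from rim to nuclear interior, so image all four strains unextracted. In single equatorial confocal planes, measure the background-subtracted ratio of rim to interior intensity, blind. Divide each gonad's transition zone average by its mitotic average. Wild type should fall below 1, and a rise toward 1 in both halves would suggest both ends contribute. There is no established cutoff, so compare strains directly.

For extraction, more gonads won't help once the signal has bottomed out. Try 0.1% Triton for 0.5, 1, 2 and 5 minutes, find where wild type retains about half its transition zone signal, and compare all four strains there. Intermediate retention in both halves would support additive contributions.

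If both still match wild type in both assays, the ends may be redundant, with phosphorylation at either one enough to loosen the lamina. Map that by keeping the head mutated and adding tail substitutions in pairs, then doing the reverse.

Less likely, the substitutions disturb another lamin function that matters when SUN-1 is compromised. Live tracking of chromosome end movement would help here, since a tighter lamina should slow it.

Before building more alleles, count DAPI bodies in about 50 oocytes per single and double mutant. That sensitized background may already be a better mapping assay than extraction.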